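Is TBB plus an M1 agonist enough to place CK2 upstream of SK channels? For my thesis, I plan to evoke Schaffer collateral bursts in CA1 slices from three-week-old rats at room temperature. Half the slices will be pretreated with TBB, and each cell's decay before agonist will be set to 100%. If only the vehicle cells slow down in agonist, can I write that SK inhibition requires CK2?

You could end up declaring SK inhibition blocked while the agonist is still roughly halving somatic SK current. TBB can produce exactly that mismatch.

At 10 μM, both TBB and another CK2 inhibitor, TMCB, stretch EPSP decay by around 20–40% within 20 minutes. TBB does it even in apamin, which blocks SK channels. Calling the pretreated baseline 100% makes this invisible. Perhaps little room remains for more slowing, or perhaps TBB really interrupts signaling in spines. Slowing does not always remove the response, since the agonist still prolongs EPSPs in TMCB.

The picture is mixed across labs, so look at your own raw decay before agonist. Compare inhibitor with matched vehicle, keeping membrane potential and EPSP size alike. This reveals a shift without telling you why a response vanished.

To test CK2 dependence at the soma:

1. Pretreat for an hour or longer with vehicle, 10 μM TBB or 10 μM TMCB.
2. Use gramicidin perforated patch (80 μg/ml) in 1 μM TTX and 10 μM XE-991.
3. Evoke tails with a 100 ms step from −50 to +10 mV and back.
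4. Measure them before agonist, during agonist and after adding 100 nM apamin.
5. Remove the apamin-resistant component and calculate the share of baseline current surviving in agonist.
6. Compare groups using confidence intervals. Blocking a necessary kinase should push that share toward 1.

For a synaptic claim, let the raw decay comparison decide. If its interval excludes a meaningful shift, use normalized EPSPs and verify any block with a chemically distinct inhibitor. If decay is slower or the estimate is loose, reduce CK2 activity another way and check again. Should that also slow decay, report the EPSP result as inconclusive and base your thesis claim on the somatic current alone.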